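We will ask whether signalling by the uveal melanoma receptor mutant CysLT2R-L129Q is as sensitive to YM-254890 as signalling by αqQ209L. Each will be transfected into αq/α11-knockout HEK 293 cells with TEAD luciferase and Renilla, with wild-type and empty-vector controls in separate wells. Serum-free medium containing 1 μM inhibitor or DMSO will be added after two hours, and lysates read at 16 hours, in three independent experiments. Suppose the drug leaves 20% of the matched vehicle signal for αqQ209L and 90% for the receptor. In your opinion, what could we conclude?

You could conclude that αqQ209L signalling is sensitive to YM-254890, with about 80% of its signal lost, but you could not conclude that the receptor's normal signalling is resistant.

The difficulty is the knockout background. CysLT2R-L129Q signals mainly by activating αq and α11, which are also the drug's targets. Transfecting αqQ209L puts a target back into these cells, whereas transfecting the receptor does not, and wild-type αq in separate wells cannot help it. The receptor wells therefore lack the very pathway you want to inhibit.

Their signal is probably close to the empty-vector background, which expressing it as a percentage of vehicle conceals. Any real increase over vector would have to come through another route, perhaps G12/13, which this drug does not block. Either way, 90% remaining is unsurprising.

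Repeat the comparison with wild-type αq cotransfected with the receptor, including an αq-only control, or use parental HEK 293 cells. Confirm that the receptor raises the signal well above background, then compare dose responses. I would expect substantial inhibition once coupling is restored.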